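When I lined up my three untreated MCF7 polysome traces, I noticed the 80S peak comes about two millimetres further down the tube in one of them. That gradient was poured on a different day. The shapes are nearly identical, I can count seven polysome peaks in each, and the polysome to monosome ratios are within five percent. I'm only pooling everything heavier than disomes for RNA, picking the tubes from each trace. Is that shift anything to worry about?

No, that's nothing to worry about. Two millimetres is ordinary variation between gradients poured on different days, and small differences in sucrose concentration, fill height or standing time will easily produce it. Matching shapes, seven resolved polysome peaks and ratios within five percent tell you that the samples agree.

Because you're choosing tubes from each trace, the shift is already taken care of. Just use the same landmark every time, the trough between the disome and trisome peaks, and allow for the delay between the flow cell and the collector. If a tube straddles that trough, apply the same rule to all three gradients. Go ahead and pool them for RNA.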